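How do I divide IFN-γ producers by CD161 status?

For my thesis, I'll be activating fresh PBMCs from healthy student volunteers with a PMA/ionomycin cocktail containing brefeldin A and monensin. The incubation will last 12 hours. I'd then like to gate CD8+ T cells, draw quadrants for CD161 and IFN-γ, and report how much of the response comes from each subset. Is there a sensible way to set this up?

Quadrants from a standard surface stain could credit too much of the response to the CD161-negative subset. That incubation leaves fewer CD8+ T cells staining for surface CD161, so negative at harvest doesn't necessarily mean negative at the start.

Make four tubes from one volunteer, two activated and two unstimulated. In one of each, add anti-CD161 before fixing. In the others, add it with the IFN-γ antibody after permeabilization and Fc blocking. This second order turns up additional positives in treated HIV infection, on very little evidence, so you are checking whether it helps in healthy people.

Exclude dead cells, gate using fluorescence-minus-one controls, and verify that cells normally lacking CD161 still look negative. Then compare activated with unstimulated frequencies within each order. To attribute producers to their original subsets, you'd need to sort before activation.

For your quadrants, stick with surface staining if its frequency holds. If it drops, and the second order recovers signal and narrows the difference with clean negatives, use that and write "combined surface and intracellular CD161". If neither works, report CD161 from before activation.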